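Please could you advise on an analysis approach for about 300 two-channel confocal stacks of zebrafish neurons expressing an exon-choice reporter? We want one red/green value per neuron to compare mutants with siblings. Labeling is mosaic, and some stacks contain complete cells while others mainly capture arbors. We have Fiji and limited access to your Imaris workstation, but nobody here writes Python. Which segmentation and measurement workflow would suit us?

Use Fiji and measure cell bodies only. Ratios can differ between soma and arbor, so mixing them could create a false genotype effect. Analyze arbor-only stacks separately.

1. Blind the filenames and pilot on ten stacks.
2. Sum both channels, blur by about one pixel, apply Otsu thresholding, and segment with 3D Objects Counter. Reject clipped, merged or saturated somata.
3. Measure both original channels with 3D ROI Manager (3D ImageJ Suite), subtract local background, and divide red by green.
4. Batch this using the Macro Recorder, saving masks for inspection.
5. Compare log ratios averaged per fish, matching neuron type and age.

If thresholding fails, outline somata by hand on summed projections of just their slices. Save Imaris for touching cells or arbor tracing.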